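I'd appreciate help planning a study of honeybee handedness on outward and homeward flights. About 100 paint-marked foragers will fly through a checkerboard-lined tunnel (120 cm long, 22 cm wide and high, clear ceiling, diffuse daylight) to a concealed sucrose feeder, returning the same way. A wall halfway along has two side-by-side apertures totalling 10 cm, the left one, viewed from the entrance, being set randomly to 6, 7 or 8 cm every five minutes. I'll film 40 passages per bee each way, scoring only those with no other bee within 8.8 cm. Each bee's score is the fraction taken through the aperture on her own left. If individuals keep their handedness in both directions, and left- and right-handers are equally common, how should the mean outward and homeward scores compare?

Your wall presents different choices in the two directions. Outward, the aperture on a bee's left is 6, 7 or 8 cm, against 4, 3 or 2 cm on her right. Homeward, that same wide aperture is on her right. Randomising among these settings never reverses the imbalance.

Bees favour wider gaps, and yours differ by 1.5 to 4 times, with the narrowest only about a wingspan across. Even choosing merely in proportion to width would send 70% through the wider one, and avoidance of the tightest gap could raise that. Handedness would mask this only if nearly every bee stuck to her side regardless of width, which is unlikely. Equal numbers of left- and right-handers cancel each other's biases, but they all share the width preference.

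Crowding matters much less. With roughly one round trip per bee every five to ten minutes, you would have 20–40 passages a minute, each spending perhaps half a second near the wall. Your exclusion rule should cost a minority of passages without removing the asymmetry.

Expect the mean outward score to be well above the homeward one, roughly 0.7–0.8 against 0.2–0.3, with the two summing to about one. That would look like reversed handedness even though no bee had changed. To measure handedness, add the mirror settings of 2, 3 and 4 cm equally often, ideally with 5 cm too, or model each choice against the width on the bee's own left. With balanced settings, both means should be near 0.5.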